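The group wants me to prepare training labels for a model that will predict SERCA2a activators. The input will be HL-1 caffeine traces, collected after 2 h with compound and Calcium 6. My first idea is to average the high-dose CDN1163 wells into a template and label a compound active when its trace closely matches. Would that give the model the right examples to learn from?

It would teach the model to look for long tails. With this protocol, CDN1163 boosts the peak, but higher doses also push half-decay from a few seconds out to nearly a minute. Much of my template would be tail. Real activators with brief signals, such as the known cyclopropanol-bearing benzothiazepines, would match poorly and could be labeled inactive.

I need two separate targets. For height, I'll take peak minus baseline over the same plate's mean vehicle rise. For duration, I'll count the seconds from the peak until half the rise is gone. I'll ask for 3 min recordings at 2 s spacing and retain both values at each dose.

I won't name the slow class "NCX inhibitors" or "off-target," because decay alone supports neither description. I'll reserve "confirmed activator" for compounds that pass the microsomal ATPase assay, whichever shape they give.

High-dose CDN1163 can tell me whether a plate responded. I'm dropping the template and training on vehicle-normalized amplitude and half-decay.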